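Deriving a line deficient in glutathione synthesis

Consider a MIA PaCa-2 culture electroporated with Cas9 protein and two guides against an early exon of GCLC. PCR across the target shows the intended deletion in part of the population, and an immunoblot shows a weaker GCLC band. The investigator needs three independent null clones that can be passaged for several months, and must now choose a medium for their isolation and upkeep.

Isolate and maintain the clones in serum-supplemented DMEM with 3 mM reduced glutathione (0.92 mg/mL, freshly dissolved in water) and 100 µM β-mercaptoethanol (55 mM stock diluted 1:550). Retain small, late colonies, and verify them by sequencing and immunoblotting. Intracellular glutathione is expected to remain low.

Three plausible alternatives fall short. Ferroptosis protection leaves the principal cause of death untouched, because these knockouts are lost chiefly to apoptosis. Glutathione ethyl ester cannot be presumed to restore the intracellular pool. Plain glutathione without β-mercaptoethanol appears adequate over four days, yet yields almost no colonies. Any substitute should therefore be compared with the combination by seeding 1,000–3,000 knockout cells per 60 mm dish and counting colonies on days 10 and 17.

The evidence is narrow and laboratories disagree, so the mode of death should be verified in each line. During 96 hours without supplements, 20 µM Q-VD-OPh should rescue partly and 10 µM vitamin E not at all. Rescue by vitamin E, together with rising BODIPY C11 oxidation, calls for additional ferroptosis protection.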